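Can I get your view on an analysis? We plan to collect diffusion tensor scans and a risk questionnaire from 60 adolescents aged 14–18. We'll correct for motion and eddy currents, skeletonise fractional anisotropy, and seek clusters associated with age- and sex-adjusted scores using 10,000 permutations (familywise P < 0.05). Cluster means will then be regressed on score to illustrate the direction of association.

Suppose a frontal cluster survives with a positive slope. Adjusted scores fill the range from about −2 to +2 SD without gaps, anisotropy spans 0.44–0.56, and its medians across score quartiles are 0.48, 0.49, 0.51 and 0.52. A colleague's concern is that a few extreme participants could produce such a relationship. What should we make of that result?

Let's sketch what a result driven by a few extreme people would look like: a flat cloud with isolated points tilting the line. Here we have scores filling the range without gaps, a plausible anisotropy span, and medians rising through all four quartiles. Each median represents about fifteen people and barely responds to one or two extremes. The rise of 0.04 is a third of the entire anisotropy range, and even the middle quartiles follow it, so outliers are a poor explanation.

Now we walk through what the processing does besides its intended job. Motion correction realigns and interpolates images, but can leave signal dropout, while skeletonisation picks local anisotropy maxima and can retain some partial-volume effects. Could risk-takers simply move more? Perhaps, but motion more often lowers anisotropy in major tracts, and we would need a graded increase of about 8%. That seems unlikely, and our motion estimates let us check it.

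Finally, cluster selection favours voxels whose noise happens to strengthen the association. The permutation test accounts for that search when assessing significance, but the extracted slope and quartile differences will be optimistic. That would matter if we claimed an effect size or a second significance test, whereas we are only illustrating direction.

We should take the result as a familywise-corrected positive association between frontal anisotropy and adjusted risk score, spread across the sample. We can answer our colleague with the full scatterplot and quartile medians, labelled as descriptive of the selected cluster.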